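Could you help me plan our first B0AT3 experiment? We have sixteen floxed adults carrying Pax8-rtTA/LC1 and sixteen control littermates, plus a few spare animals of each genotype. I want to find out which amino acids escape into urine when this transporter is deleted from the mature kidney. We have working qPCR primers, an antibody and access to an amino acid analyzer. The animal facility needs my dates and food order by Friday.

Most people would give doxycycline, confirm that the mRNA has gone, and collect urine on normal food at two weeks. That risks measuring mice that still have most of their transporter. Deletion stops new supply, but existing protein can last for weeks in tubular cells. With a stable transporter, cortical loss may be only around a third at two weeks and approach nine tenths around week five with a booster.

Give the facility these dates, and reserve a later slot as insurance.

1. From day 0 to day 10, all mice drink 2 mg/mL doxycycline in 2% sucrose. Keep age at induction equal across groups.
2. From day 28 to day 30, they drink it again.
3. By day 28, half of each genotype starts 40% casein and half starts isocaloric 18% casein. The heavier load can uncover losses that spare transport capacity normally absorbs.
4. From day 32 to day 34, they settle into metabolic cages, with a 16-hour feeding window beginning at lights-off.
5. On days 35 and 36, you collect urine, then harvest plasma and kidneys.

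Use your spare mice beforehand, at about two, four and five weeks. The dates above derive from limited work on a different transporter and are not a proven minimum, so your own protein measurements should decide.

Dissect cortex from medulla and immunoblot membranes from each, because pooling them can disguise slow cortical loss. Divide the normalized knockout signal by the normalized control signal and subtract the result from one. You want about 0.9 wherever B0AT3 is expressed, including cortex. Co-stain sections with a proximal tubule marker, and repeat both checks in the main cohort.

Finally, run the analyzer's complete panel. Urinary losses can extend to substrates of cooperating transporters, even while plasma looks ordinary.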